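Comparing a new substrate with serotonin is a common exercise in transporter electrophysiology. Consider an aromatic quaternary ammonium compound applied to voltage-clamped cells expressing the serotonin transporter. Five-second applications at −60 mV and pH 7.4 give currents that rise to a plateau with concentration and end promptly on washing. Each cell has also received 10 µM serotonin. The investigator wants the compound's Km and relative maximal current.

Lipophilic amines that enter cells as neutral bases can inhibit from inside, then leak out and rebind. They call for recording at pH 5.5 and measuring decay in saturating blocker. A quaternary ammonium compound is permanently charged and has no neutral base, so acidification offers nothing here. Keep the pH 7.4 data, normalize to each cell's serotonin response, and fit I = Imax·C/(Km + C) as usual. Because laboratories report mixed experience of these artifacts, confirm while fitting that individual cells show no downturn or washout rebound.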